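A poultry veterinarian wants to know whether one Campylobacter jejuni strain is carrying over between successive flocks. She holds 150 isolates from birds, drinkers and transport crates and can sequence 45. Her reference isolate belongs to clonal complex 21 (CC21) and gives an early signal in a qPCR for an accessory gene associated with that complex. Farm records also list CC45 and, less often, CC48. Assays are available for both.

Question 1. Can she set aside everything that tests negative for CC21?

Answer. No. A single deletion can remove the marker while leaving the rest of the genome nearly identical to her reference. She should test negatives for CC45, then CC48, and set aside only clear positives. After confirming the species, she sequences the unassigned isolates, fills the remaining places with varied CC21 positives, and judges carryover by genome-wide distance.

Question 2. Suppose an isolate amplifies for CC45 well after the positive controls, but within the published cutoff. Is it excluded?

Answer. It stays unassigned, because a nonspecific signal could cost her a true match. Her cutoff should sit just above the early cycle threshold values of her own known positives, run beside known negatives at comparable DNA concentrations.

Question 3. Loss rates for other markers say little about hers. How can she measure what the CC21 assay missed?

Answer. She calculates Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the fraction of sequenced unassigned isolates that are CC21. Searching their reads for the marker separates gene loss from PCR failure.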